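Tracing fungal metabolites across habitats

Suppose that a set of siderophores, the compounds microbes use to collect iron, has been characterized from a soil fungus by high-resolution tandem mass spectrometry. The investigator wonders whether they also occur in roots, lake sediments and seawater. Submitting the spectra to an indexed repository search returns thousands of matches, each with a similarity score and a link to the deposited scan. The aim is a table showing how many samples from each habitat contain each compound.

The table should be built only after every match has been scored again from raw data. An index gains speed partly by simplifying spectra, and probably loses evidence that separates related molecules. Where a few common fragments dominate, counting its matches directly can overstate occurrence by as much as an order of magnitude. The effect is not well mapped across chemical families, so the proportion surviving should be measured for each query.

Each deposited scan is downloaded, and unavailable scans are excluded. Its peaks are paired one-to-one with those of the unfiltered query at a tolerance of 0.02 Da. The cosine is Σ(aᵢbᵢ)/√(Σa² × Σb²), where a and b are identically scaled intensities. The numerator contains the pairs alone, whereas the denominator also contains every unpaired peak. A cosine above 0.7 with three or more paired ions is a reasonable initial requirement. Mirror plots help refine these limits but cannot replace the calculation.

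Habitat labels are attached last. The resulting distribution is provisional, since isomers may pass, noisy spectra may fail, and apparent habitat differences may reflect the instruments used.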